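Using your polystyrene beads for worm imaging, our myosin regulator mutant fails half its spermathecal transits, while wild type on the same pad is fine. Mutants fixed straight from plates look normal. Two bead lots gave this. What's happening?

Most likely immobilization is exposing a real weakness in your mutant. Bead immobilization relies on friction while the worm is pressed between a stiff pad and the coverslip. A wild-type spermatheca can push an embryo through unaided and under that load, but one with impaired myosin regulation may not. Two lots giving the same result, with healthy controls alongside, makes a bad batch unlikely.

These are the causes I'd consider, starting with the first two:

1. The mutant needs body movement. Body wall contractions may help crawling worms expel embryos from a weak spermatheca, keeping plate counts normal. That mechanism is unproven, but it would mean failures even on a good mount.
2. The worms are too compressed. If you're using 10% agarose, try 5% and 3%, with a thicker, freshly made pad and tape spacers supporting the coverslip. Expect a little more movement. Check whether the mutants are wider than wild type, since they'd be squeezed harder on the same pad.
3. The mount deteriorates during recording. Drying, low oxygen and heat from illumination all build up, so failures would cluster late. Mount only a few worms, keep the pad moist and the light low, and use each slide for just one recording of up to 30 minutes.
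4. The defect also occurs on plates, but fixed counts miss it. Brief stalls or embryos that slip backward may barely change occupancy. Check how the failures end in your movies, and look for misshapen eggs and smaller broods on plates.

To tell these apart, film about ten transits per genotype on your current pads and on softer ones with spacers, keeping the beads the same and noting body movement and the time since mounting. Improvement on the gentle mount points to compression if the worms stay still, but could reflect movement if they wriggle. Late failures on both suggest deterioration, and failures from the outset on both call for a test without beads.

For that, or if soft pads won't hold the worms, use 2% agarose with 0.1% tricaine and 0.01% tetramisole, bearing in mind that anesthetics can affect ovulation too. Failure however you hold the worms still would fit the first cause.

If stillness or compression is responsible, keep your current mount as a sensitized assay. Report a transit defect under immobilization, giving the pad conditions along with the normal plate result.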